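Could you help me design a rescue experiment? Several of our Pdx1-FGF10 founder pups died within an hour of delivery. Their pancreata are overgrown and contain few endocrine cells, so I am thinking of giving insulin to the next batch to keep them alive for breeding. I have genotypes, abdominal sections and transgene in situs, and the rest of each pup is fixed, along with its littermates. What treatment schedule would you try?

Examine the lungs before planning insulin, which cannot repair malformed airways. Pdx1 is faintly active in early lung, and FGF10 apparently keeps those cells expressing it. Roughly half of founders can be expected to develop severe lung malformation, which could explain these deaths.

Embed every lobe from every founder separately, since a single lobe may be abnormal. Run histology and transgene in situs at several depths beside nontransgenic littermates. If malformed, expressing lobes recur, collect future founders before birth and consider an inducible construct for establishing a line.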